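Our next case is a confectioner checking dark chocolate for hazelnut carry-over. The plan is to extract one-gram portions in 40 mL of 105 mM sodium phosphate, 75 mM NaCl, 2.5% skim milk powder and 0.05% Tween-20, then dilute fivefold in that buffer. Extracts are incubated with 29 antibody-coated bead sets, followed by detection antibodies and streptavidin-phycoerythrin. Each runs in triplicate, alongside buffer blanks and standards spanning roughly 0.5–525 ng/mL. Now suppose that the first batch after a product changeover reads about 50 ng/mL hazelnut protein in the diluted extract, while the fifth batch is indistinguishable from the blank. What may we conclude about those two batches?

A hazelnut protein leaving the chocolate meets cocoa tannins as soon as it is wetted. They could bind it, precipitate it or mask its epitopes, making a contaminated batch look blank. Here, though, it is surrounded by a gram of milk powder, roughly 350 mg of competing protein, while Tween helps free it from fat. That protection continues through the waits and dilution, so it should reach the beads largely soluble and recognisable. Earlier roasting may have reduced its extractability, but both batches share that history. Hiding a comparable amount in batch five would take roughly a hundredfold extra loss, which is implausible in the same chocolate.

The first batch therefore shows hazelnut carry-over. Extraction and dilution give 200 mL per gram, so 50 ng/mL corresponds to about 10 mg of hazelnut protein per kilogram, possibly an underestimate because recovery is incomplete.

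The fifth batch has no detectable hazelnut in the portions tested, consistent with carry-over having been flushed out. The lowest standard corresponds nominally to 0.1 mg/kg, although stating a limit in chocolate requires spiked-chocolate recovery. Report it as not detected, since one-gram portions cannot certify a whole batch hazelnut-free.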